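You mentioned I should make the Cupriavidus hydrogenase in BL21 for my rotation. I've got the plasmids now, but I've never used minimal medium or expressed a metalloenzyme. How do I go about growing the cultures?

Grow them slowly and cool in M9 autoinduction medium with added nickel and iron, because assembling the metal centres is the limiting step. I'm assuming you have the soluble, NAD+-reducing enzyme on T7 plasmids, so use BL21(DE3). Check that the maps include the hyp genes (including hypA and hypB, for nickel insertion) and the protease gene hoxW as well as the structural genes. Transform freshly and keep every antibiotic present throughout.

For a litre, autoclave the M9 salts in water and let them cool. From separate sterile stocks, add magnesium sulfate to 2 mM, calcium chloride to 0.1 mM, glycerol to 2%, glucose to 0.1%, lactose to 0.8% and LB to 5%. Then add filter-sterilised ferric ammonium citrate to 100 µM, nickel chloride to 1 µM, riboflavin to 1 µM and about 1 mg/L thiamine. Add the calcium last while swirling, as it precipitates easily. Nickel salts are sensitising and carcinogenic, so weigh them in a hood and collect the waste.

Grow a colony in LB during the day, then dilute it 1:100 into M9 with 0.4% glucose and no lactose overnight at 30 °C. Use that to start 200 mL of production medium in a 1 L flask at OD600 0.05. Shake at 200 rpm and 30 °C until about OD 0.5, then move to 22 to 25 °C. Slow growth is normal. Sample at 24, 36, 40 and 48 hours the first time, since activity can fall sharply with a late harvest, and freeze the pellets at minus 80 °C. If autoinduction disappoints, you can omit the lactose and add 0.1 mM IPTG on cooling, though this may give inactive enzyme.

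Judge success by activity, since inactive enzyme looks much the same on a gel. Lyse in cold 50 mM potassium phosphate at pH 7.0, ideally under argon with 50 mM succinate, and follow 340 nm at 30 °C in hydrogen-saturated 50 mM Tris, pH 8.0, with 1 mM NAD+. A short lag is normal, and around 1 U/mg in extract is a good start. Include an empty-vector control. With HypA and HypB, 1 µM nickel can be enough in this medium and 25 to 100 µM can lower activity, especially with a nickel permease. The best dose differs between labs, though, so compare 1, 5, 25 and 100 µM before scaling up.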